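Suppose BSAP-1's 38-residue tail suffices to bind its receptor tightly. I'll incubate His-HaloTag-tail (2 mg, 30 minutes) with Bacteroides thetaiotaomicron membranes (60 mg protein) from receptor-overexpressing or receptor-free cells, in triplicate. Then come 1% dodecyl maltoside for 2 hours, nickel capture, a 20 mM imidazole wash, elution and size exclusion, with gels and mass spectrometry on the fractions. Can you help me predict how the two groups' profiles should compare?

Nickel resin captures the His-tagged bait and whatever stays bound to it through solubilisation and washing. Dodecyl maltoside is mild and usually preserves tight complexes, and size exclusion then separates bait carrying a membrane protein and its detergent belt from free bait. Your 2 mg of a roughly 40 kDa fusion is about 50 nmol, probably an excess over receptor.

Could the receptor simply ride along on HaloTag or the resin? Receptor-free membranes wouldn't reveal that, but HaloTag is a soluble, generally well-behaved carrier, and the imidazole wash removes most weak resin binders. Residual sticking would tend to give traces or aggregates. With a tail that binds tightly, as you suppose, it would add little to the specific complex and wouldn't change the prediction.

The overexpressing samples should therefore show two main peaks. The earlier one will be the complex, at an apparent mass of the bait plus receptor plus very roughly 70 kDa of detergent. Gels should show both proteins rising and falling together across it, and mass spectrometry should identify the receptor as the dominant partner. The later peak will be surplus bait.

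The receptor-free samples should give mainly that later peak, somewhat larger because no bait has been drawn into a complex. Both groups may show a little void-volume material and similar background nickel binders, but the earlier peak containing receptor and bait should appear only in the three overexpressing replicates.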